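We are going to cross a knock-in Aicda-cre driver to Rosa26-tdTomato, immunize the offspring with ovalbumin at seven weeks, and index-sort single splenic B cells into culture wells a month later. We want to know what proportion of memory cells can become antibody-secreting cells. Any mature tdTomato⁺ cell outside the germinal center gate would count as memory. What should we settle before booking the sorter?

**Best answer:** Above all, find out whether your cells acquire tdTomato before they mature. In young, unimmunized BAC Aicda-cre/Rosa26-LacZ mice, splenic transitional T2 cells are labeled about as frequently as mature B cells. Some probably mature into labeled naive cells, which would pass your gate and enter your denominator.

That effect is known for a different driver and reporter, and labs' results vary. Your background could be similar or negligible, so start here.

1. Take about three unimmunized mice of your cross, matched to your experimental animals for age and housing. Set the tdTomato boundary with a Cre-negative littermate.

2. Measure the labeled fractions of splenic CD93⁺ T2 cells (b), mature non-germinal-center B cells (f) and germinal center cells. If your driver has a current-expression marker, exclude positive cells from f. The ratio b/f is only a rough, unvalidated guide to the share labeled during development. The germinal center value matters because recombination depends on the target, and a poor reporter can look reassuringly clean.

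3. If b is substantial, treat your proposed gate as a parent population. The first thing to try within it is requiring IgG or IgA, or, for IgM⁺ cells outside the marginal zone gate, CD73, CD80 or PD-L2. Removing CD93⁺ cells cannot remove their mature descendants. The tighter sort's purity and recovery are unproven, so describe its cells by their markers.

4. To assess enrichment, you can sequence the JH4 intron and compare mutations per base with unlabeled cells and with labeled current expressers, if you can identify them. This won't measure purity, because even cells expressing Aicda can be mostly unmutated.

5. Choose the gate before plating. With almost no T2 labeling and well-labeled germinal centers, use your original design. If T2 labeling approaches mature labeling, count only wells whose founding cell has independent evidence of memory, even though that excludes some true memory cells.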